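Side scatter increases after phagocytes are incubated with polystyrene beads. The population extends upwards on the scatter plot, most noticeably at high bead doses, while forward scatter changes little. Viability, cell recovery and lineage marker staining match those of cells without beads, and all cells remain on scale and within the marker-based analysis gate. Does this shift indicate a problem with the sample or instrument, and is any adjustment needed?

No, this is expected, and nothing needs adjusting. Polystyrene has a much higher refractive index than cytoplasm, so each cell-associated bead adds side scatter, and higher doses push cells further up the plot. Forward scatter changes little because the cells stay about the same size.

Your unchanged viability, recovery and staining are reassuring, and with every cell on scale and inside the marker gate, you aren't losing the heavily loaded ones. Keep the same settings and gate across samples and carry on with the analysis. Bound beads raise side scatter too, so treat the shift as evidence of bead association rather than a measure of internalisation.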